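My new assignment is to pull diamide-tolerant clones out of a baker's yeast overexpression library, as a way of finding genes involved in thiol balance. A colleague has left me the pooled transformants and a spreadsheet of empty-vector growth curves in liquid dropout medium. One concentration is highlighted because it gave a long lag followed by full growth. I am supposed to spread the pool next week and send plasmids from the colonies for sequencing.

Curves like these arise when many cells share a limited supply of a reactive compound. Their thiols use up diamide, and growth probably restarts once enough has gone. The highlighted number may therefore tell me what a crowd can clear. A lone transformant on agar has a harder job, because more diamide keeps diffusing toward it. Copying that number could cost me even the tolerant clones.

For heat-shocked Bacillus subtilis, a sensible plate dose is about a tenth of the liquid one, and a twofold miss can mean satellites or no colonies. I don't know that yeast shares that ratio, so I'll measure it.

This week I'll make fresh dropout plates at 0, 0.025, 0.05, 0.1, 0.15 and 0.2 times the highlighted value, adding 0.4, 0.7 and 1 in case the gap is smaller. I'll spread pool and empty vector separately, with next week's handling and density, and allow yeast its usual few days. I want well-separated library colonies without satellites. Every pick then gets a liquid retest, since many may be no better than the control.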